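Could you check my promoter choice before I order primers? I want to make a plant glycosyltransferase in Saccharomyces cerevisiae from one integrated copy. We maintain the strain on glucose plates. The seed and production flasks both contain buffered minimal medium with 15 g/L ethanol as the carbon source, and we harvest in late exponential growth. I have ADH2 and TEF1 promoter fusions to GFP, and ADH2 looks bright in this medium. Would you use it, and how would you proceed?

Most people would reach for ADH2, and here I would too.

That choice goes wrong when brightness on ethanol is used to predict expression in a minimal-medium glucose batch. Cells that exhaust their glucose and turn to their own ethanol can express ADH2 far more weakly, possibly because protein synthesis is limited by then. Your cells grow on supplied ethanol from the seed flask onwards and are still growing at harvest. Your reporter therefore already reflects production conditions, and you have no need to screen promoters across a diauxic shift.

1. Confirm that your two reporters share a terminator and an integration locus, so that their difference reflects the promoter.

2. Grow them alongside the GFP-free parent in your usual ethanol medium. Sample in mid-exponential growth and at your normal harvest density.

3. Run 5,000 to 10,000 cells through the cytometer straight after sampling. From mean fluorescence, forward scatter and side scatter, calculate N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1), taking Nref from the parent. This gives you a size-corrected percentage above autofluorescence for your records.

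4. Put the glycosyltransferase behind ADH2 at the same locus, and verify the integration in a few independent clones. You can start this cloning now.

5. Grow those clones beside the parent, and measure both growth and enzyme activity per litre at harvest. GFP cannot tell you whether your enzyme folds, and a healthy culture does not by itself show that much enzyme is being made.

6. Freeze a clone that gives a consistent yield, and keep your present medium and harvest point.

Your glucose plates should also help, because they keep the gene largely repressed for as long as the sugar lasts. Go ahead and order the ADH2 primers.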